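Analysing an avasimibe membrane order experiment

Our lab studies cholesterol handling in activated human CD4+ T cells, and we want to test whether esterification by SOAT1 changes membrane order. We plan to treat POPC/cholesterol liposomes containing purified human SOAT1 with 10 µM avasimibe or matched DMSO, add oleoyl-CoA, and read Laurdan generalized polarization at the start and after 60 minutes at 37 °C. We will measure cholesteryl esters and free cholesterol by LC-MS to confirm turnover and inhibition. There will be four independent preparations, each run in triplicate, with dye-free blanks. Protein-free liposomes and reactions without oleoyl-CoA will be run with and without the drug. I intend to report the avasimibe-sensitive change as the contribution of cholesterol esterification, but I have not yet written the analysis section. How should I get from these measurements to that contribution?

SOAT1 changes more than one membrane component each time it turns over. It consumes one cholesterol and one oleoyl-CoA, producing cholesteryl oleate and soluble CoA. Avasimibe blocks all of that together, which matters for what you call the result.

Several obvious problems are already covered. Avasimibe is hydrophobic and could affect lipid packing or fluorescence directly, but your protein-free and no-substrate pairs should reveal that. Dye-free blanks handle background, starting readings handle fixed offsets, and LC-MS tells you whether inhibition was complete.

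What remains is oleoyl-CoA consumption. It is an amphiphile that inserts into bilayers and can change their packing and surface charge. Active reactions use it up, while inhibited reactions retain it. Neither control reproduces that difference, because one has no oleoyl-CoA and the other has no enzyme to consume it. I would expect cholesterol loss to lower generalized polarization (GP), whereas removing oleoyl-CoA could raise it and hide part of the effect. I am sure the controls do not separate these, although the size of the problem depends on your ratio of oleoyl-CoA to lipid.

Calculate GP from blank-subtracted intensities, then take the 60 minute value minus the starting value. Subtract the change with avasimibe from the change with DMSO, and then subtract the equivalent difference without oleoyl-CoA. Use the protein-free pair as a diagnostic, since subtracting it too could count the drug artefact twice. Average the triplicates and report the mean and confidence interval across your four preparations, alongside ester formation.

Does your claim require splitting that number any further? It would if you meant to assign the whole shift to the loss of free cholesterol. You are asking about esterification, however, and consuming oleoyl-CoA is part of that reaction, so describing the result as its net effect settles the point.

The label would also be unsafe if the drug were inhibiting something else that changes lipid packing. That could happen in a T cell, with its many lipid pathways, but purified SOAT1 is the only enzyme in these POPC and cholesterol liposomes. The drug's physical effect on the bilayer is already accounted for by your controls.

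You can therefore proceed with the measurements you have planned. Check in the LC-MS data that the DMSO reactions made ester and that avasimibe largely prevented it, since partial inhibition would capture only part of the effect. Then report the corrected DMSO minus avasimibe difference as the net contribution of cholesterol esterification to membrane order, as read by Laurdan in these liposomes.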